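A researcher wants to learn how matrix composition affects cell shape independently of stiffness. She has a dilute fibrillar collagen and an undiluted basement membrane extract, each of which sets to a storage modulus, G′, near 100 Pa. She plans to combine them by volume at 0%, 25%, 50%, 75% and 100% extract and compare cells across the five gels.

Measure every blend before adding cells, and expect those with 50% and 75% extract to be softer than both pure gels.

**1. Why is matching the pure gels insufficient?**

Each ingredient dilutes the other, and stiffness falls faster than concentration. Halving collagen lowers its G′ roughly four- to eightfold. Extract may also disrupt fibril connections while being too dilute to compensate. Stiffness may hold at 25% extract, but beyond that the losses tend to outweigh reinforcement.

**2. How should she check?**

She should set each blend on the rheometer for 30 minutes at 37 °C and read G′ at 1 Hz and 1% strain, in triplicate with one extract lot. The evidence for the pattern is narrow, so her dip may differ in position and depth.

**3. What if cells round up in the softened blends?**

She cannot credit ligands alone, because stiffness and connectivity have changed too. She should use a stronger stock to fix the final collagen concentration and measure again, since extract could then stiffen the gel.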